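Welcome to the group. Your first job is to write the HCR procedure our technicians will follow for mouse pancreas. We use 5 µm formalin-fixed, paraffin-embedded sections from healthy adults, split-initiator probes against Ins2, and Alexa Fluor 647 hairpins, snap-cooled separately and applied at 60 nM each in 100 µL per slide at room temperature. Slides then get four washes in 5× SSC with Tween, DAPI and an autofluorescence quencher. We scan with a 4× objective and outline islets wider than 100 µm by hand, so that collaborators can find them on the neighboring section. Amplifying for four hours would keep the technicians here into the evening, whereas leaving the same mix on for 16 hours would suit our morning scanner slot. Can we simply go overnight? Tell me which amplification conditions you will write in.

Longer amplification gives the hairpins more time to polymerize, so we should ask whether extra product could change what we take from these slides. Ins2 is extremely abundant in beta cells, and by 16 hours the signal might no longer be proportional to transcript number. That would matter if we were comparing expression or counting single molecules. We are only drawing around islets wider than 100 µm, and a plateau in brightness leaves them in the same place.

Could we run short of hairpins? Islets make up only a small fraction of a pancreas section, and any depletion would come from having already built plenty of fluorescent polymer in them. Access is also easy at 5 µm. Background might rise with time, but split initiators suppress amplification from stray probes, separately snap-cooled hairpins stay largely closed until triggered, and overnight incubation at 60 nM is standard HCR practice. With four washes, a far-red dye and a quencher, we should have ample contrast against acinar tissue.

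What our collaborators really depend on is that the bright patch matches the islet on their section. The polymers stay tethered to their targets and are far smaller than anything we resolve at 4×, so their growth will not move the boundary appreciably. Gross overexposure could enlarge a patch, but that would be evident during ordinary scanner setup and would hardly hide its location. Healthy mouse islets also have a large beta cell core, so missing the thin rim of other endocrine cells will not mislead anyone. A comparison with four hours would therefore be very unlikely to change our decision.

The longer wait does give 100 µL more time to evaporate, and dried hairpin mix can leave fluorescent deposits. That is easy to prevent.

Yes, we can go overnight, and I am very confident it will serve this purpose. We will write in 16 hours at room temperature with separately snap-cooled hairpins at 60 nM each in 100 µL per slide, in a sealed, dark, humidified chamber, followed by the existing washes and staining.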